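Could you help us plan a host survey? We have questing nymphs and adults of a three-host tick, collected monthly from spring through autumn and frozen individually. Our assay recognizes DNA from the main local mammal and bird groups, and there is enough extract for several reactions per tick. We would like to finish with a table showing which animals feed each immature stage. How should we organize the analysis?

Use the nymphs to estimate larval hosts, and report everything found in adults as "larval or nymphal meal, stage unresolved."

It seems natural to read an adult's DNA as its latest meal. However, ticks digest blood inside midgut cells, where remnants can last through two molts. The larval host can appear about as often as the nymphal host, and because assays miss meals, it may be the only one you see. Calling it nymphal would make the stages look too alike.

1. Run every extract in triplicate alongside negative controls, since one aliquot can miss scarce template.
2. Accept two hosts in an adult when controls are clean and cross-hybridization is excluded. They may be two real meals. Investigate three in an adult, or two in a nymph, for contamination or interrupted feeding.
3. Leave the stage unresolved however strong the signal or plausible the host.
4. For nymphs and adults separately, divide each host's detections by all host detections, counting a host once per tick. Call these shares of detected meals, and make no adjustment for blood DNA content.
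5. Compare detection rates and shares between months. Signals fade after molting at rates that can differ by host, which can mimic a change in feeding.
6. Test any statement about nymphal hosts with (A − fL)/(1 − f). Here A is the host's share in adults, L its share in nymphs, and f the larval fraction of adult detections. This assumes comparable cohorts and detectability. Try a wide range of f, omit values giving negative shares, and retain only conclusions that survive throughout.

Support for carryover is limited and inconsistent across laboratories, so it may differ in your species. Check by assaying adults reared on different blood at each stage. To fill the nymphal column directly, collect feeding nymphs from animals.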